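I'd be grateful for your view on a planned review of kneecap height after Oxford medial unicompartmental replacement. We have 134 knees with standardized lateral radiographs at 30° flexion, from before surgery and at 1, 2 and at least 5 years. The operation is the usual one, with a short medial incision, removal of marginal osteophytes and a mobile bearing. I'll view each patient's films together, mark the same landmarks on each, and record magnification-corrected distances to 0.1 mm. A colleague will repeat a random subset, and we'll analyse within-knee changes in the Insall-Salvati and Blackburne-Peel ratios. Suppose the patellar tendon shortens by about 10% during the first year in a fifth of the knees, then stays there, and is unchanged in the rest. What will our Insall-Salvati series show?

Your ratio divides tendon length by patellar length, so the main question is whether surgery changes anything besides the tendon. Osteophyte removal could matter if it shortened the patella's measured diagonal. Losing about 4 mm from a 40 mm patella would hide a 10% tendon shortening, and trimming the lower pole would also lengthen the apparent tendon. However, the usual Oxford clearance concerns the femoral condyle, notch and tibial margins, and any medial patellar trimming should leave the poles essentially intact. Viewing each patient's films together also helps you avoid including later spurs, and your recorded patellar lengths will show whether the denominator holds steady.

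The implant could also alter the reference joint line. That matters for Blackburne-Peel, particularly with a radiolucent bearing, but Insall-Salvati uses only the patella and tibial tubercle, so it is unaffected. Magnification cancels within each ratio, and at a standardized 30° the tendon should be taut. Residual positioning and marking errors of roughly a millimetre or two are smaller than the expected shortening of about 4–5 mm.

Your series should therefore track the real change. In about 27 knees, Insall-Salvati will fall by about 10% at one year, for example from 1.00 to 0.90, and stay there at two and five or more years. The other 107 or so will scatter around no change. The cohort mean will fall by only about 2%, or 0.02, so show the distribution of within-knee changes as well. Some affected knees will remain above the usual 0.8 threshold for patella baja despite real shortening.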